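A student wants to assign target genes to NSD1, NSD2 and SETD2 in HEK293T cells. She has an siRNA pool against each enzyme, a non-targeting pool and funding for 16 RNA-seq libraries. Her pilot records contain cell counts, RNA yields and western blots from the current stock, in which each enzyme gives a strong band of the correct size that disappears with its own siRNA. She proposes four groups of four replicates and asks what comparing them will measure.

Start with how a knockdown changes a read count. Let E be the enzyme's starting abundance, f the fraction removed and s a gene's response per unit of enzyme lost. In a simple linear approximation, the gene's difference from control is:

D = s × f × E + O + e

Here O is the siRNA's off-target effect and e is noise. Only the first term carries information about the enzyme. Replication averages down e but leaves O intact.

As E approaches zero, D approaches O + e, however good the transfection. This is the likely outcome for NSD1 in HepG2, where its mRNA is about 1% of TBP or less. A broadly expressed enzyme can be missing from a cancer line, even one with published phenotypes for it, so E must be established in the actual stock before libraries are allocated.

The student's blots establish it. Strong, correctly sized bands that disappear on knockdown show that both E and f are substantial for all three enzymes. Her design is right, and the remaining steps follow from the equation.

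1. Assign four biological replicates to the control and four to each knockdown. With replicate standard deviation σ, each difference has a standard error of σ × √(1/4 + 1/4), or about 0.7σ.

2. Use the same total siRNA throughout, so that general transfection effects largely cancel.

3. Confirm depletion in the cultures being sequenced, since f varies between transfections.

4. Blot H3K36me2 for the NSD arms and H3K36me3 for SETD2, each against total H3, to see whether depletion has affected the mark.

5. Estimate D for every gene by comparing each arm with the control, correcting for multiple testing.

6. Retest key genes with independent siRNAs or rescue. A new siRNA changes O while preserving the first term, so a real response should recur.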